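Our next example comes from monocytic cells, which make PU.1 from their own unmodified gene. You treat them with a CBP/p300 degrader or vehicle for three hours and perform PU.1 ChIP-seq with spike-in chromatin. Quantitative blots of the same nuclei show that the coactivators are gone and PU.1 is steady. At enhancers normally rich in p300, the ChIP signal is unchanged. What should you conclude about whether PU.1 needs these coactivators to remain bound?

Accept the normalised comparison, and conclude that CBP/p300 is largely dispensable for keeping PU.1 bound over those three hours. You would hesitate with a doxycycline-driven transgene, because the degrader can raise its expression, letting surplus protein disguise weaker binding. Spike-ins cannot fix that, so you would adjust the inducer in each arm until protein levels agreed. But this PU.1 is endogenous, and its nuclear abundance was checked and stayed steady. You have no surplus to remove and no inducer to adjust, so report the result as it stands.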